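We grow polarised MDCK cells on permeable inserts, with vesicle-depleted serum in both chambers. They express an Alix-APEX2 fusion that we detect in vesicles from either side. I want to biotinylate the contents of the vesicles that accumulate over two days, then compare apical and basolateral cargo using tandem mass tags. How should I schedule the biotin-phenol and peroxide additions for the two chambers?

Empty the chambers into separate tubes before either addition, and do the vesicle reactions on pellets. Your vesicles are dispersed in medium just as they would be in a dish, where cells can label strongly while vesicles stay blank even after concentration. Your tag ratios could then reflect only contaminants.

Pool inserts by side and clear each pool at 300 × g for 10 minutes, then 2,000 × g for 20 minutes. Reduce the volume about tenfold by ultrafiltration and bring the vesicles down with polymer. Without dislodging or lysing the pellets, overlay 500 µM biotin-phenol for 30 minutes and add 1 mM H2O2 for one minute. Stop and rinse with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then extract in RIPA plus quenchers. Label the monolayers on their own.

The evidence is thin and comes from HEK293 cells, so first confirm by streptavidin blot that each side exceeds its own no-peroxide pellet. Carry those controls through bead capture and give them tag channels. Pool more inserts if the fusion is scarce.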